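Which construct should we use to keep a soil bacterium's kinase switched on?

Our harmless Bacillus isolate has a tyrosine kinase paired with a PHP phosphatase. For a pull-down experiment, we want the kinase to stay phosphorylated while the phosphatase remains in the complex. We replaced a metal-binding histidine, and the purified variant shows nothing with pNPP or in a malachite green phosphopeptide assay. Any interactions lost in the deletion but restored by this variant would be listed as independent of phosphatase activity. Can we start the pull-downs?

Best answer: Hold off until you have tried the variant on the kinase. Losing a metal ligand can abolish activity on small substrates while leaving enough to dephosphorylate the natural partner. Your list could then include interactions that depend entirely on catalysis. There is too little evidence to say how common this is, so measure it for your pair.

Make an alanine substitution at the motif III catalytic arginine too, since that is more likely to be fully inactive. Combine 5 µg of each variant with 5 µg of autophosphorylated kinase domain in separate 50 µl reactions containing 1 mM manganese chloride at pH 8. Leave them for two hours at 37°C, alongside wild-type, EDTA, and no-phosphatase tubes. Blot, divide phosphotyrosine by total kinase, and normalize to the no-phosphatase tube. Choose a variant that stays near one when wild type clearly falls.

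Then confirm that it folds, accumulates normally, and leaves the kinase hyperphosphorylated in your isolate. Interactions restored under those conditions can reasonably be attributed to the protein's presence.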